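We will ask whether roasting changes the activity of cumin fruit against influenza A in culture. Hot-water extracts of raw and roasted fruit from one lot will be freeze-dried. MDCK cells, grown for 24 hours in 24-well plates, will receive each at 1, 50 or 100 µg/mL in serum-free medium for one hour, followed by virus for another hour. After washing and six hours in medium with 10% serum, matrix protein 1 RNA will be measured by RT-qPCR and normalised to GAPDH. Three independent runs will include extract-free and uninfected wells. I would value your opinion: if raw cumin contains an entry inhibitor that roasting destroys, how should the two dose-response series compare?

The inhibitor first has to get from the fruit into your powder. Hot water leaves much of the oil in the residue, and heating and freeze-drying remove volatiles such as cuminaldehyde. An inhibitor that was volatile, very lipophilic or destroyed by boiling could therefore be missing from both extracts. This limits what a negative result would mean, but roasting is usually much hotter than extraction, and polar constituents such as phenolic glycosides can plausibly survive one and degrade in the other. Roasting also changes how much other material dissolves, so record both yields. A modest difference would shift potency per microgram only slightly against your hundredfold dose range.

In the well, serum-free medium avoids losing the inhibitor to albumin. If you removed the extract before adding virus, however, a compound acting on virions or binding cells reversibly would leave with it. I read your plan as adding virus to the extract-containing medium, which preserves exposure during attachment and early uptake. Washing then removes free inhibitor and unbound virus.

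Some virions will stay on the surface and contribute M1 RNA without having entered. To hide inhibition, that residue would have to rival the newly made RNA, which is unlikely after six hours of amplification in MDCK cells at an ordinary inoculum. With serum present and no trypsin, you are measuring essentially one cycle, so fewer successful entries should give less M1 RNA.

I would therefore expect M1/GAPDH to fall with dose for the raw extract, probably little at 1 µg/mL and more clearly at 50 and 100. The roasted series should stay near the extract-free level, or fall only at higher doses if destruction is partial. With steady GAPDH Ct values and healthy monolayers, that would support a roasting-sensitive, water-extractable inhibitor, although assigning its action to entry would need a time-of-addition comparison.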